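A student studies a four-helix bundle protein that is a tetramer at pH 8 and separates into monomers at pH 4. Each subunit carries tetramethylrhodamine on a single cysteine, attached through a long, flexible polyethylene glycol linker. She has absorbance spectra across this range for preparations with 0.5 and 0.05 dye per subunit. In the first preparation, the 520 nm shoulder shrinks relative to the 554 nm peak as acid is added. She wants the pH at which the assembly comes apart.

**Question 1. Can she read the shrinking shoulder as the subunits moving apart?**

Yes. The shoulder comes from H-dimers, which are pairs of dyes stacked face to face. It can mislead when dyes with almost no linker sit in a rigid bundle, because they may be close yet unable to align. Loosening can then increase stacking even as the sites separate, and proximity has to be measured through homo-FRET anisotropy. Her long, flexible linkers let the dyes orient freely in the intact tetramer, so that restriction is absent. Dissociation simply takes their partners out of reach, and the usual reading applies.

**Question 2. How should she obtain the midpoint?**

She should first subtract the matching buffer blank from each spectrum and confirm that the baseline is flat where the dye does not absorb. Next, she calculates R = A520/A554 at each pH for both preparations. The lightly labeled sample should give a nearly constant ratio, showing that acid has little direct effect on the dye. She then fits the heavily labeled series to

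R = Racid + (Rbase − Racid)/(1 + 10^[h(pHmid − pH)]).

Here Racid and Rbase are the plateaus, h describes the steepness, and pHmid is the apparent midpoint. She should check that the data reach both plateaus, inspect the residuals, and estimate the uncertainty from repeat titrations.

**Question 3. What can she report?**

She can report pHmid as the apparent midpoint of dissociation. The known end states already confirm the direction, since the tetramer gives the high ratio and the monomer gives the low one. She should state the protein concentration and keep it constant throughout, because dissociation depends on it. The ratio does not provide a distance in ångströms, but her question does not require one. Her absorbance data are sufficient, with no need for polarization or lifetime measurements.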